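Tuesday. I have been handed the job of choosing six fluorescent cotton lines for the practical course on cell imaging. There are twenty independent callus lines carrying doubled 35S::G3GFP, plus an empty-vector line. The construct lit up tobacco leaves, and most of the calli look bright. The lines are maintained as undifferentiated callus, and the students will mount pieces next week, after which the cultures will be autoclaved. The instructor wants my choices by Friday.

My first question is whether today's brightness tells me what the students will see. With G3GFP in cotton, it can mislead when callus goes on to form somatic embryos. That variant turns pale while sfGFP and Clover stay bright, even with the same vector and doubled 35S promoter. For a regeneration project, I would carry it through differentiation beside one of those two, and suspect the protein if it alone faded.

These cells will still be callus when they are used, though, and the cultures end there. I can measure the very tissue the class will look at. An ordinary callus screen answers the question, so I will keep G3GFP and proceed.

1. I will take three healthy pieces from each line, at the same time since subculture. I will avoid brown tissue, which can fluoresce on its own.
2. I will set the exposure on the brightest line so that nothing saturates, then hold illumination, gain and magnification constant.
3. I will photograph every piece, including the empty-vector callus, in one session.
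4. For each line, I will average the mean tissue intensity of its three pieces and subtract the empty-vector average.
5. I will rank the lines and take the six brightest that also glow evenly and grow well. Patchy callus could leave a student with a dark slide.
6. I will mount a little of each on a classroom microscope, next to the control, to make sure the signal is obvious with those optics.
7. I will check that there is enough tissue for every bench, label the plates, and keep them on their usual maintenance medium.

The instructor will get the six line numbers, their images and the microscope settings on Friday. Nothing here calls for recloning or for months of regeneration.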